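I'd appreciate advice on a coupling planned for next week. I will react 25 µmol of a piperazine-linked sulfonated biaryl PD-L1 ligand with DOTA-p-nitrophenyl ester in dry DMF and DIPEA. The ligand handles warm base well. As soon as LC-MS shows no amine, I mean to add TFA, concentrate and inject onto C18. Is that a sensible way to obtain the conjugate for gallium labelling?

The p-nitrophenyl ester is what catches my eye, because it can leave one to three extra p-nitrophenyl groups on your conjugate. Your workup would discard that material.

Before adding TFA or concentrating, inspect the LC-MS for neutral masses of amine + 386.18 + 121.02n, with n = 1–3. If you find them, stir at 70 °C for 3 hours. That clears these adducts, probably back to product, although it isn't proven to give a better yield than direct purification. Check that product has increased and adducts have gone, then cool, evaporate and inject.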